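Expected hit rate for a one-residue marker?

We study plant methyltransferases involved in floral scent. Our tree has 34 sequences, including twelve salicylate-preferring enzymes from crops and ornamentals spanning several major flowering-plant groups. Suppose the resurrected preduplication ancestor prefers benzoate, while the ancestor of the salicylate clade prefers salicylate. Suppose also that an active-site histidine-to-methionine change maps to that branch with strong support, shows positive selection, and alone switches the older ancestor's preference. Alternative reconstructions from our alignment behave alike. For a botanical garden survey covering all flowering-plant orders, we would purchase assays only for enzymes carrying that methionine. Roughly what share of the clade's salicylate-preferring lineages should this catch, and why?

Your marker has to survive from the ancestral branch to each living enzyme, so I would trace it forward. But what if it was never on that branch? You have supposed that it maps there, which is an inference from 34 sequences. Imagine that another substitution first produced salicylate preference, and methionine appeared later in several groups. Sample only twelve cultivated representatives from those groups, and the reconstruction could confidently assign their shared residue to their common ancestor.

Would your other results expose the mistake? Methionine would still switch the older protein, and both ancestors could still show the right preferences. Alternative reconstructions would inherit the same sampling bias, and convergence can mislead a selection test too. So these results leave the timing open. Reasoning shows that the error is possible, but its presence and extent can be learned only by looking at the missing lineages.

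I cannot give a reliable percentage, and would not assume near-complete capture through inheritance. Whole lineages may prefer salicylate without ever having gained methionine. Spread the assays across the clade irrespective of that residue, including early-branching members, and record the site so that the survey tests the marker.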